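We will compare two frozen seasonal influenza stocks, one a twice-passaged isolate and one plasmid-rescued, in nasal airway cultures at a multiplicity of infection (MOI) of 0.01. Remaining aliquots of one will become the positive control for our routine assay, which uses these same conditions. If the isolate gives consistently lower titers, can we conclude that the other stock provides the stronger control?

Reviewer's comment: Each virus is represented by one preparation, and preparations carry unlisted differences that are easily credited to their named contents. An isolate can trail a rescued virus at MOIs of 0.01 and 0.1 yet match it at 0.001, probably because its stock contains interfering particles. A claim about strain fitness would therefore need a dose series anchored at 0.001.

You, however, are choosing between these very stocks for use at this very dose. Any interference belongs to the performance you want to measure, and will recur in the remaining aliquots. Your conclusion would stand. Run the comparison at 0.01 as proposed.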